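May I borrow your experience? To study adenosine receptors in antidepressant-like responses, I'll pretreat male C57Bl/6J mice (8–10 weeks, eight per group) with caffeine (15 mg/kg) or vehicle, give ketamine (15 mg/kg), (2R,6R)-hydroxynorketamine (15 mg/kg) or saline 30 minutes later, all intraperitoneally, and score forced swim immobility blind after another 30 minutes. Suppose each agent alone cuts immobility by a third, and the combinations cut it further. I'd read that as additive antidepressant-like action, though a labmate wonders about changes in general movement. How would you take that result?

The caffeine dose is what stops me. In mice, 15 mg/kg is around the peak for locomotor stimulation, and with a half-life of roughly an hour, it will still be active when they swim. Ketamine can also increase movement at your dose, and although that should be fading by 30 minutes, caffeine may enhance it. Hydroxynorketamine is less suspect alone, but every combination contains caffeine.

Could stimulation be large enough to explain the result? Yes, a stimulated mouse keeps paddling, which could readily cut immobility by a third and lower it further on top of either drug. The controls don't share that push, and blind scoring can't distinguish it from an antidepressant-like response.

So your labmate has a point: you could report reduced immobility, but couldn't yet call it additive antidepressant-like action. I'd measure open-field activity for all six treatments at the same doses and timing, then swim a separate cohort at 24 hours, when caffeine has cleared but the antidepressant-like effects can persist. An extra reduction then, with normal locomotion, would support your reading.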